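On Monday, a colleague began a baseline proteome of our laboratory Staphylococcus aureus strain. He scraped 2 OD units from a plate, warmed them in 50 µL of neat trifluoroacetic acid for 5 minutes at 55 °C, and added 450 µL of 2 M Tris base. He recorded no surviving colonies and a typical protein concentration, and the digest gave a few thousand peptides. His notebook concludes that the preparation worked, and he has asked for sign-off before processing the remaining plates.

Compare the peptide count with that from bead-beaten cells of the same culture before processing anything else. In S. aureus, mechanical disruption can give around three times as many identifications as this acid protocol. Dead cells and a typical concentration are compatible with either outcome, so the notebook's conclusion is premature.

He should make three preparations each way from one harvest. For the reference, each pellet goes into 500 µL of 2% SDS for 10 minutes at 95 °C. It then needs three 45-second beatings with 0.1 mm silica at 6.5 m/s, spaced 90 seconds apart. After a 5-minute spin at 10,000 × g, he should take 20 µg of soluble protein through SP3, reduction, alkylation and trypsin digestion.

Loading and acquisition must be identical, and match-between-runs must stay off to expose any deficit. I would want to see fully cleaved peptide totals, two-peptide protein coverage and replicate variation.

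The expected gap rests on little evidence and may shift with strain or growth phase. Unless his comparison shows similar depth, however, the remaining samples should be bead-beaten.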